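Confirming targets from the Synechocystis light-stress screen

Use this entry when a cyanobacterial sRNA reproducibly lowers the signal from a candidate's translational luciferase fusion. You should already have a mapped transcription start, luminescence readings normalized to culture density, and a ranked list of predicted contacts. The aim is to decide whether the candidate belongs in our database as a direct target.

Reduced luminescence can come from one sRNA segment pairing at either one site or several. With two sites, compensating only the favorite can fail although it is real.

1. Search the whole leader and early coding sequence against the 10–15 bases around the planned sRNA mutation. Allow wobble, mask the favorite, rerun and inspect manually, because weak sites are easily missed.
2. Diagram every duplex to identify the opposing bases. Preserve folding, the start codon and any Shine-Dalgarno core so that translation survives.
3. Compensate sites individually and together, since repression may require both.
4. Measure all fusions, including wild type, with empty vector and each sRNA. Divide vector signal by sRNA signal per fusion, because baselines move.
5. Compare the full set. Switching only after joint compensation implicates both sites, while single-site mutants that respond to both sRNAs suggest redundancy.
6. Compare both sRNAs on the combined mutant RNA by gel shift to verify binding preference.

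A clean single-site switch suffices. Joint requirements are of unknown frequency, so log single-site failures as unresolved pending these checks.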